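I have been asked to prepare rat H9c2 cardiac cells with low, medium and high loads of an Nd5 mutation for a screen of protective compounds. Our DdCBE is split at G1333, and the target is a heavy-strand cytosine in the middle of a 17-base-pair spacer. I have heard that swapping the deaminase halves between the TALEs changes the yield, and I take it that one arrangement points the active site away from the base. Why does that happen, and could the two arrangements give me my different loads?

Differences in yield arise when two TALEs bind opposite strands and bring together deaminase halves that are not interchangeable. In mouse 3T3 cells, a roughly central cytosine edits better when G1333-C is on the TALE bound to the other strand. My picture of an enzyme facing the wrong way could be right, but the yields alone do not establish it. I can use the preference without settling its cause.

For my heavy-strand target, that means G1333-C on the light-strand TALE and G1333-N on its partner. Rat cardiac cells might behave differently, so I will transfect both arrangements, sequence the target after a week and keep the stronger.

Using different editors for different loads would be a poor shortcut. Strong two-plasmid expression scatters edits around the mitochondrial genome at several to about fifteen times background, and more active pairs tend to scatter more. My high-load cells could carry the most unrelated damage, and a compound might score by relieving that.

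Expression drives much of this editing, so I will lower it. I will join the monomers with T2A and insert the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In transiently transfected 3T3 cells, either change brings stray editing near background and both bring it to background, while target editing falls two- to threefold. To see whether H9c2 cells follow suit, I will sequence whole mitochondrial genomes from standard, reduced-expression and untreated cultures. I will adopt the reduced version if both the mean and the worst site improve.

Transient expression may supply my lower loads. For the top load, I will express the linked editor stably for at least four weeks, which usually restores high editing. An individual editor can fall short or leave sites raised, so I will resequence every culture before banking it. The screen gets cultures made with one orientation that differ at Nd5 and match untreated cells elsewhere.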